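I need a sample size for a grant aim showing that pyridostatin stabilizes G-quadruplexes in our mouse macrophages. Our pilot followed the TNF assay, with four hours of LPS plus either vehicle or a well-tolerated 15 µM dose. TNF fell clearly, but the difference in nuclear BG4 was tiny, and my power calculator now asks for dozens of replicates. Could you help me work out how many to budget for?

Redo the pilot without LPS before calculating anything. Co-stimulation can eliminate the BG4 increase despite cytokine suppression, so extra replicates may only chase a difference near zero. Apply 15 µM pyridostatin or vehicle to unstimulated macrophages for four hours in three independent experiments. For each, take the ratio of mean nuclear intensities, treated over vehicle. Enter the mean and standard deviation of the log ratios into a one-sample power calculation against zero, allowing a margin for so small a pilot. Word the aim as demonstrating stabilization in unstimulated cells.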